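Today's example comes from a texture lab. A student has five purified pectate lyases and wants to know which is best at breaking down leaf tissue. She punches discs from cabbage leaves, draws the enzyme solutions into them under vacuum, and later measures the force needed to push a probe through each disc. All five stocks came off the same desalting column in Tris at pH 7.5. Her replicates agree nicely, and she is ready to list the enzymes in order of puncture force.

Her first job is to find each enzyme's best pH and deliver it at that pH. Pectate lyase optima can lie anywhere from about 4 to 9, so her present list partly tells us who likes pH 7.5. A precise probe cannot tell a poor enzyme from a good one in the wrong solution.

So she assays each on polygalacturonate with calcium, in overlapping buffers from pH 3.8 to 10, and finds where absorbance at 235 nm climbs fastest. She dialyzes each into that buffer, leaving out phosphate because it precipitates calcium. After rechecking activity, she matches protein and calcium levels across samples.

Now, couldn't acid or alkali weaken a disc by itself? It could, so every treated disc gets a partner infiltrated with that enzyme's final dialysate. She ranks by the drop in force relative to the partner, and writes the pH beside each rank.

The direct evidence for this effect in leaves is slim and mostly visual. Running the Tris samples alongside will show her how much it matters in cabbage.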